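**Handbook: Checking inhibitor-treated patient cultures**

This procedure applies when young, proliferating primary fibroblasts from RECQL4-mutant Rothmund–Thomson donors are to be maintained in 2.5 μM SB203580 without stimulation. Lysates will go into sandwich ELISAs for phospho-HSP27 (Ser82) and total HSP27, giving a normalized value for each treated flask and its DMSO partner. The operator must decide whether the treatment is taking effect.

An ELISA counts phosphorylated HSP27 regardless of which kinase modified it. Ordinarily p38 drives that signal through MK2, but in these cultures the drug removes activated MK2 without reducing phospho-HSP27. The explanation remains open, and changing the detector does not remove the problem.

1. Renew drug and vehicle daily, and reserve lysate from cycling cells for a total MK2 western. Electrophoresis separates the activated form.
2. Require two bands in the vehicle sample. Otherwise, a missing band after treatment tells you nothing.
3. Confirm that anisomycin (30 μM, 45 minutes) strengthens the top band and that phosphatase treatment of lysate removes it. MK2 isoforms can mimic an activation doublet.
4. Score the treated sample for loss of the top band with retention of the bottom one. This is the deciding evidence of drug action, although it cannot certify total blockade.
5. Review the stock and feeding record if the top band persists, because drug action is then unconfirmed.
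6. Do not add extra drug to lower the ELISA value, as JNK and other kinases may be affected. Pass flasks that meet step 4 and maintain their dose.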